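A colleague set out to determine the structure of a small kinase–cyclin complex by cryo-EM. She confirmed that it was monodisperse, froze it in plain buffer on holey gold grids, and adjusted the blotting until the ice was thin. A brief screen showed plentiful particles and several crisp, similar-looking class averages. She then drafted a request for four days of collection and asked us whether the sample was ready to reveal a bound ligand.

Our review advised holding the request. Crisp averages that resemble one another may all show the same face. These complexes can adopt extreme preferred orientation, probably by adhering to the air–water interface, and neither monodispersity nor thin ice excludes it. Four more days of that view would still give a map smeared along the viewing direction.

Tilting is an incomplete remedy because it thickens the effective ice, and a single view tilted by 30° covers only half of Fourier space. Detergent often demands several times more protein. We recommended changing the sample as follows.

1. Obtain the lysine-rich, 21-residue cryo-EM additive peptide that resembles the amino terminus of cyclin B1.
2. Bring the complex to about 0.4 mg/mL in 40 mM HEPES pH 7.9, 200 mM KCl and 2 mM MgCl₂.
3. Add ligand on ice, reserve a control portion, and supplement the remainder with 200 µM peptide.
4. Put 4 µL on each plasma-cleaned R1.2/1.3 holey gold grid at 5 °C and 100% humidity, blot for 1–2 seconds, and plunge.
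5. Record at least 500 movies from each condition with live 2D classification and 3D refinement. Compare angular coverage and directional resolution, and accept only grids giving widely spread views and density without streaks.
6. Collect from those grids at 300 kV, using roughly 0.5 Å pixels, 70 electrons/Å² and 0.8–1.8 µm underfocus. Maps near 2.3 Å are possible, but allow for tens of thousands of movies.
7. Consider the additive when assigning unexplained density, particularly in substrate-binding grooves.

We cautioned that experience with this peptide is narrow and its superiority to other remedies is unproven. Her own comparison in step 5 should therefore decide the booking. If the bias remains, she should consider trimming flexible domains, followed by detergent or tilting.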